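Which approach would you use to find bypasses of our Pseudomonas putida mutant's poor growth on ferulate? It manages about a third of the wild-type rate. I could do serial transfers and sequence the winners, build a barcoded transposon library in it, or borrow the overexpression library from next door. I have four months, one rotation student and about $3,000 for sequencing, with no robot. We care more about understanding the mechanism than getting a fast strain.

Serial transfer is my pick. A threefold growth deficit gives strong selection, and evolution can find gene losses, promoter changes, amplifications and altered enzymes with little labor.

- In weeks 1 to 6, run eight lines from separate colonies in minimal medium with 5 to 10 mM ferulate, diluting 1:100 as they grow up. Add two wild-type ferulate lines and two mutant glucose lines to flag general adaptation. Freeze weekly and stop lines once they improve, while mutations are few.
- In weeks 7 to 9, confirm the original mutation, then sequence two clones per line and both ancestors. At roughly $100 each, that fits your budget. Check for amplifications and insertions as well as SNPs. Genes also hit in the controls probably reflect adaptation to the culture conditions, however often they recur. Group the rest by pathway, since one bypass can arise through different genes.
- Use the remaining time to rebuild the top two or three changes and test their mechanism.

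Borrow the overexpression library too, if it replicates in P. putida. Selection takes a couple of weeks and can directly identify a substitute enzyme. Retransform the hits, and expect to recover your original gene.

I'd build the barcoded library only if you want to screen many conditions later, since it could consume most of your time and money.

First, compare growth on vanillate, protocatechuate, and glucose with and without ferulate. That helps separate a catabolic bottleneck from toxicity, where your winners may simply reduce uptake or improve tolerance.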